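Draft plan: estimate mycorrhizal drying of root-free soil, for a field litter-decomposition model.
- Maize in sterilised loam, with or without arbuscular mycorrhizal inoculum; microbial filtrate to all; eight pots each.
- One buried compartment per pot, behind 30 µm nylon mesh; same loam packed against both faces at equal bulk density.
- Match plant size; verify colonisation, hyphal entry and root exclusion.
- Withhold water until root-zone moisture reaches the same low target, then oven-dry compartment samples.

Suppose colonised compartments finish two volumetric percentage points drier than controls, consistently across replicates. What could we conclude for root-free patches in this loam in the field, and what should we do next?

A consistent two-point difference would be a real effect of inoculation in these pots. Matching plant size and final root-zone moisture limits the explanation that mycorrhizal maize simply drinks more, the filtrate reduces differences in other microbes, and verified root exclusion rules out direct root uptake.

But consider how water leaves each compartment. In the controls it must cross the mesh as liquid or vapour, whereas in colonised pots it also has hyphae running through the openings. Water-filled 30 µm openings empty at suctions of roughly 10 kPa, while loam keeps conducting through finer pores well beyond that. Packing soil against both faces helps, but does not guarantee that those fine pores connect through the nylon, especially as the soil dries and shrinks. The mesh could therefore hold water in the control compartments while hyphae bridge the break.

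A root-free patch in the field has no such barrier. Water can flow through continuous loam towards drying roots, so the patch might get just as dry without fungi. Your two points could then largely measure how much the mesh impedes the controls. Replication would not expose this, because every pot has the same mesh, and confirming hyphal entry fits either reading. It is a risk rather than a demonstrated artefact, but it bears directly on the number your model would use.

So you could conclude that inoculation increases drying behind this mesh, but not yet that it dries field patches by two points, or at all.

Next I would dry plant-free columns of this loam from one end, with and without mesh, at your bulk density and over your moisture range and timescale, then compare water content beyond the mesh position. If the mesh retains water on a scale approaching two points, keep the estimate out of the model and redesign the barrier for capillary continuity. If it retains a negligible amount, use the result as a provisional estimate for patches of similar size.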